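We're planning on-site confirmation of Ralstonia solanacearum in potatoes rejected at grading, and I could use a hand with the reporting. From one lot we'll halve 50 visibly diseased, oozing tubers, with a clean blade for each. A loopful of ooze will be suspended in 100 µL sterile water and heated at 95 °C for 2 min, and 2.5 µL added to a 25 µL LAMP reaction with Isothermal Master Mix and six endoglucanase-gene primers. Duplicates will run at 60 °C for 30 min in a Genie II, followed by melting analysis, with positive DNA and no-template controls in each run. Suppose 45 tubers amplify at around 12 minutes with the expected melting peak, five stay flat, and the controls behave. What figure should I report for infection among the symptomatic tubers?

The 45 positives are convincing: they amplify early and give the expected melting peak, the no-template controls are clean, and a separate blade for each tuber limits carryover.

For the five flat samples, it is natural to ask whether two minutes of heating released enough DNA. Bacterial ooze is extremely concentrated, roughly 10⁹ cells per mL or more. Even a 1 µL loopful would put around a million cells into the 100 µL suspension, and so about 25,000 into each reaction. If only 1% yielded accessible DNA, that would still be roughly 250 copies, which LAMP can normally detect. Actual release should be much better, because Ralstonia is Gram-negative, forms no spores and is readily disrupted at 95 °C. The other 45 samples also had the same treatment and came up at around 12 minutes in a 30-minute run. Marginal template would tend to give late, scattered times and disagreement between duplicates, whereas your results split cleanly. The short heating step is therefore not a credible explanation for the negatives, and there is no reason to adjust the count for it.

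Those five should stay in the denominator and be recorded as not detected. Tubers can rot and ooze from other causes, including soft rot bacteria, so a few negatives among grading rejects are unsurprising. Because you selected tubers for their symptoms, the percentage applies to the symptomatic tubers in this lot.

Report that R. solanacearum was detected by LAMP in 45 of 50 symptomatic tubers, or 90% (95% Wilson confidence interval about 79 to 96%).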